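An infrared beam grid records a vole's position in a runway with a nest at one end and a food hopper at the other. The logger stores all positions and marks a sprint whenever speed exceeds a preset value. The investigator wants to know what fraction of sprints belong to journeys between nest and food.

A journey begins and ends at zero speed. Because speed changes continuously, it crosses any positive threshold after departure, at time a, and falls back before arrival, at time b. The logged sprint covers only mean speed × (b − a), so 0.3 s at 40 cm/s spans 12 cm, however long the journey. Either endpoint can therefore be missing. To recover them, label zones over [a − w, b + w], starting with w = 1 s and checking that speed has returned to baseline. Report the fraction touching both goals under each window.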